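Whatever lies behind a selective barrier can seem unresponsive simply because some molecules cross less readily than others.

When walled algal cells are briefly bathed in two dyes, many of the vesicles they take in carry only one. The cell seems to have excluded the other, but the wall has probably held it back on account of its size or charge.

Likewise, plants that are sterile for want of jasmonate set seed when sprayed with a volatile form, yet barely respond to the active hormone itself, which may be unable to enter their buds. Both patterns invite a biological explanation for what could be unequal access.

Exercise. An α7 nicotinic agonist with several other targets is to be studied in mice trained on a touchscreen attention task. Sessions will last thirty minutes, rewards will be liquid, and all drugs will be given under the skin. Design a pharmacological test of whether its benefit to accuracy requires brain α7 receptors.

Solution. The test needs two molecules, agonist and blocker, to pass the same boundary, and they may do so unequally. The blood–brain barrier replaces the wall or bud. If the blocker lags like the missing dye, accuracy will still improve, and another target will wrongly get the credit.

Which blocker crosses has to be learned by measurement. The customary one, methyllycaconitine, may occupy just 16% or so of brain α7 receptors at 10 mg/kg, so its failure cannot exclude them. Its record differs between laboratories, which calls for a local check.

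Measure forebrain occupancy in about four separate mice per dose, matching the task's route and timing, and pick a nearly saturating blocker. NS-6740 at 10 mg/kg can give about 98%. Confirm that it inhibits your agonist's α7 currents and spares the other targets. Then inject it ten minutes before a low, reliably effective agonist dose, verifying that it blocks a reference α7 agonist and alone leaves performance unchanged.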